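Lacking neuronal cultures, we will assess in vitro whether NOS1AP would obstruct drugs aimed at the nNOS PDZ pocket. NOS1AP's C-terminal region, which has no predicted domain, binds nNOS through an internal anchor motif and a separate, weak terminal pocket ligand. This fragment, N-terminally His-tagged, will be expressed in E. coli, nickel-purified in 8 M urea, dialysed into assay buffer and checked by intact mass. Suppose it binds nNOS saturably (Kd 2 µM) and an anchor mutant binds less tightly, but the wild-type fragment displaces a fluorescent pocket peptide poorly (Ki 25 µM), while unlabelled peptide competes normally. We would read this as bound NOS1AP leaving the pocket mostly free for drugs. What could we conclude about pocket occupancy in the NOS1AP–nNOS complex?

If the fragment filled the pocket whenever it bound, you would expect it to compete with a Ki near its 2 µM Kd. A Ki of 25 µM instead suggests that it can hold on through the anchor while its tail is mostly disengaged. The question is whether that reflects NOS1AP or this preparation of it.

Normal competition by unlabelled peptide shows that the pocket and the displacement assay work. The His tag is at the opposite end from the pocket ligand, leaving the essential terminal carboxylate free. Bacterial proteases could trim that tail, and cyanate from urea could carbamylate the protein, but intact mass would reveal either change.

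Urea also unfolds the protein, however, and mass cannot tell you whether dialysis restored its conformation. Having no predicted domain does not mean having no structure. A local fold or helical element between the two motifs could position the weak tail at the pocket, and because that tail relies on being held nearby, losing such an element could greatly reduce occupancy. A small element might well refold on dialysis, but nothing you have measured establishes that.

Does the binding result supply the missing evidence? A short anchor motif can work in an otherwise misfolded chain, so saturable binding and a weaker anchor mutant are expected either way. A fragment with a working anchor and a badly presented tail would give your whole pattern, even if native NOS1AP occupied the pocket most of the time. Those alternatives have opposite implications for a drug.

You could therefore conclude that the pocket appears largely accessible in complexes with this urea-treated fragment, but occupancy in the native complex would remain unresolved. Before drawing the drug conclusion, purify the same fragment without denaturant, using a cleavable N-terminal solubility tag if necessary, and repeat the binding and competition measurements alongside your current preparation. If it also competes far more weakly than it binds, your reading is supported for this region of NOS1AP. If its Ki falls to near its Kd, the pocket is mostly occupied, and the apparent vacancy came from the purification.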